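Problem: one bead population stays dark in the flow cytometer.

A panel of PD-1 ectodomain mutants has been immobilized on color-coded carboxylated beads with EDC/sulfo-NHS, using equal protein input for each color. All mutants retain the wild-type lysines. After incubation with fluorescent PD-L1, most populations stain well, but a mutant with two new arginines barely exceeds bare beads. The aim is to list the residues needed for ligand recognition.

The customary reading is that identically treated beads carry equivalent protein, so darkness means lost recognition. However, substitutions outside lysines may change how much protein attaches and which side faces outward. A functional mutant can then look dead.

Rebuild the panel around a single anchor point. Add the same Avi-tag to the membrane-proximal end of every ectodomain, wild type included. Biotinylate with BirA, clear the free biotin, and verify nearly complete labeling by neutravidin gel shift. Load matched streptavidin beads separately, titrate the protein, and compare at equal molar loading. Include unloaded beads and an irrelevant fluorescent protein to assess background.

Staining the old beads with polyclonal anti-PD-1 is also informative. Faint staining suggests poor loading, whereas bright staining cannot separate a hidden binding face from a damaged one.

This concern rests on limited liposome evidence, and its frequency on beads is unknown. Leave those residues off your list until the rebuilt panel, or SPR with the mutant in solution, confirms the defect.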